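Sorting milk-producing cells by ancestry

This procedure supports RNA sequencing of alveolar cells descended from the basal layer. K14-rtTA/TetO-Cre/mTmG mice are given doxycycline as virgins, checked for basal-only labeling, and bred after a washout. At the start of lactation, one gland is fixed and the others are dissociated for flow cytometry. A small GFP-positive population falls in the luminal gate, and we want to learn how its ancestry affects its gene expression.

The usual approach is to sort this population and call it basal-derived. However, this driver can label luminal cells during pregnancy without doxycycline, so the whole sample could be of ordinary luminal origin.

1. Before sequencing, collect never-induced mice with every transgene at the same parity and lactation day. This matters most, because virgins cannot reveal leak that begins in pregnancy. Evidence for the leak is limited, so measure it in our colony.
2. Measure the GFP-positive fraction of single luminal cells with identical gates. Also record clone sizes and clones per epithelial area in sections, because dissociation destroys that information.
3. Subtract the never-induced mean from the induced mean, using mice as replicates. Only the excess is attributable to induction.
4. Inspect each clone's neighbors. A lack of green basal cells favors luminal recombination.
5. Follow up any excess, since the pulse may have marked rare luminal cells. Label nearly all luminal cells in separate mice and look for dilution after pregnancy.

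Until step 1 is done, record the population as probable driver leak.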